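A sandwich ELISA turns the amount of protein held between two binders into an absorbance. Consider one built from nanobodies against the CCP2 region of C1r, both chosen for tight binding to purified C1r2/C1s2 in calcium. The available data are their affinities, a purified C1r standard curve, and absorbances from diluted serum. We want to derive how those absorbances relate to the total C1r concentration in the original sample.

Signal reflects f × T/D, where T is total C1r, D is the dilution factor, and f is the fraction accessible to both nanobodies. Multiplying by D recovers T only when f approaches one. In serum, calcium-dependent C1 assembly probably conceals the epitopes, and f can remain near zero at 1:100 despite equilibrium predictions. Tetramer affinities omit C1q and cannot supply f. We must therefore raise f by dismantling C1: dilute serum and standards in 5 mM EDTA without added calcium. Complete recovery is unproven, so check that more EDTA adds nothing and that corrected dilutions agree.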